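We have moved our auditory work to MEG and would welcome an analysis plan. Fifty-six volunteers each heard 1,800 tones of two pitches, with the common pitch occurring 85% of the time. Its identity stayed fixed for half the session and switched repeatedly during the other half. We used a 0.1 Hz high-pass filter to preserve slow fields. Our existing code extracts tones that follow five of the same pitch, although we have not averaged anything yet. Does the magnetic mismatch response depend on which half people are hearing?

The most useful change is to require two identical preceding tones instead of five. Your code will leave about 60 deviants per half before rejection. That should show a mismatch field, but the difference between halves is smaller and has about twice the measurement error. Slow noise passing through your filter makes it still easier to miss.

1. In both halves, mark a pitch change as a deviant whenever at least two identical tones come directly before it.

2. Mark the third tone of every run as a standard. This imposes the same minimum history and keeps counts comparable.

3. Tally all four cells from your stimulus logs, and again after artefact rejection. For N independent tones with probabilities p and q, a minimum run of k gives about N(pᵏq + qᵏp) deviants. Your 900 tones per half should supply roughly 115 when k is two.

4. Work out the precision. With single-trial noise σ and cell counts n, each person's interaction has standard error σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄). Moving from 60 to 115 per cell lowers it by almost 30%.

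5. Before viewing results, register two as primary and five as a sensitivity analysis. Choose sensors over auditory cortex and a window covering 200 ms and the period just before it. Keep your filter, since a stronger high-pass can distort components and shift effects.

6. Calculate deviant minus standard in each half, then test the difference between halves across volunteers.

7. Repeat with preceding run lengths matched between halves, to see whether local repetition accounts for the result.

8. Set the two rules' effect sizes and confidence intervals side by side. A similar but less precise five-tone estimate suggests insufficient power, even if the overall mismatch is strong.

That last check matters because the supporting evidence comes from one EEG paradigm in young men and does not show that two is the best possible minimum.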